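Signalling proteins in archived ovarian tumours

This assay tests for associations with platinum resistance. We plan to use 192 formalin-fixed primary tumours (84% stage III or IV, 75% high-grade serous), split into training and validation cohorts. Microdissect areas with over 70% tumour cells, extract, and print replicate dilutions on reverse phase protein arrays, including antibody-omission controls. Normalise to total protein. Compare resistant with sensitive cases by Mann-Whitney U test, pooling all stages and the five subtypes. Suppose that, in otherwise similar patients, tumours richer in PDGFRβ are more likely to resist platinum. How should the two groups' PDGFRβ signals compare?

Reverse phase arrays were developed on fresh or frozen lysates, and rely on extractable protein, intact epitopes and a specific antibody. Formalin cross-linking reduces recovery, but heated detergent extraction restores much of it, and total PDGFRβ is less sensitive to fixation delay than a phosphorylation site. With total-protein normalisation and dilution series, fixation should mainly add scatter. Erasing the difference would require much poorer preservation in resistant cases, which nothing here suggests.

The method also assumes comparable cell mixtures. PDGFRβ is abundant in fibroblasts and pericytes, so residual stroma will contribute. Requiring over 70% tumour cells limits this variation, although the signal still describes the dissected tissue and cannot be assigned to cancer cells alone.

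Pooling raises the possibility that stage or subtype tracks both PDGFRβ and resistance. To cancel the supposed relationship, a resistance-prone subgroup would have to be both sizeable and markedly low in PDGFRβ. With 84% of cases advanced and 75% high-grade serous, most comparisons are between broadly similar tumours. Case mix could alter the size of the difference, but reversal is unlikely, and the association within similar patients is already given.

Resistant tumours should therefore show higher normalised PDGFRβ signals, with a higher median and overlapping distributions, in both training and validation cohorts. Whether each reaches significance depends on the effect size and the number of resistant cases. Repeating the comparison within advanced high-grade serous tumours would show how much case mix contributes.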